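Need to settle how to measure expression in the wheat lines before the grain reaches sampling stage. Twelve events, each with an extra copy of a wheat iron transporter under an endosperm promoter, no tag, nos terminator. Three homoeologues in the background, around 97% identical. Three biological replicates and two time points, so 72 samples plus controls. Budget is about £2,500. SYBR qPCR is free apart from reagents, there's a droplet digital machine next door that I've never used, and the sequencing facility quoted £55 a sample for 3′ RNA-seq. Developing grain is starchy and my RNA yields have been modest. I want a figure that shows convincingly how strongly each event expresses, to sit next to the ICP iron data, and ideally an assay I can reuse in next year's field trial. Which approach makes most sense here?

I'd use SYBR qPCR with a transgene-specific assay. It should fit your budget, needs little RNA and scales to the field trial. Sequencing 72 samples would cost £3,960 before controls, and the reads would need a custom reference to identify the transgene.

Put the forward primer near the end of the coding sequence and the reverse in the very start of nos, upstream of its polyadenylation sites, aiming for 80 to 150 bp. That junction avoids all three homoeologues. Add a second pair in sequence identical across the transgene and homoeologues, to show how far total transporter expression has risen. The junction assay also amplifies transgene DNA, so DNase treatment and minus-RT controls are essential.

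Normalise to two or three references checked for stability across both grain stages, with Ta2291 and Ta54227 as reasonable candidates. Look for 90 to 110% efficiency and single melt peaks, and run a dilution series of linearised plasmid and a pooled cDNA on each plate. Freeze enough aliquots of both for next year.

Tag ears at anthesis and sample at matched ages, perhaps 14 and 21 days later for a glutenin promoter, pooling five to ten central grains per plant. Starch gels in guanidine buffers, so use an SDS and phenol or CTAB extraction, followed by a column or lithium chloride cleanup. Practise on spare grain now. Around 200 to 500 ng per RT is plenty.

For the figure, plot normalised transgene copies for each event on a log axis, showing individual replicates, in the same order as the ICP data and ideally from the same plants. Show null segregants as not detected, and reserve fold change for the total assay, since the nulls have no transgene signal to divide by.

Droplet digital becomes the better choice if inhibitors spoil your efficiencies or you need to resolve differences below twofold. The same primers usually transfer with EvaGreen, and it's also good for checking insert copy number.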